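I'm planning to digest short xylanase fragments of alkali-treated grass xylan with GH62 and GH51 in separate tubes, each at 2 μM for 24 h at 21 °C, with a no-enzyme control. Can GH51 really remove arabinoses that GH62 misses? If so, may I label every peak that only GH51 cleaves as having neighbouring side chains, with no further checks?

Yes, at least one GH51 removes single arabinoses that a GH62 leaves beside another arabinose or, in one arrangement at least, beside methylglucuronic acid. Your labels do need checking, though, because the outcome has differed between labs. Run both enzymes on mixed standards with adjacent and isolated arabinoses, following each starting peak. If GH51 digests both and GH62 leaves only the adjacent pair, take neighbouring side chains as your working assignment and confirm it by tandem mass spectrometry. Otherwise, draw no conclusion about spacing. Keep your design and add the standards to the first run.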